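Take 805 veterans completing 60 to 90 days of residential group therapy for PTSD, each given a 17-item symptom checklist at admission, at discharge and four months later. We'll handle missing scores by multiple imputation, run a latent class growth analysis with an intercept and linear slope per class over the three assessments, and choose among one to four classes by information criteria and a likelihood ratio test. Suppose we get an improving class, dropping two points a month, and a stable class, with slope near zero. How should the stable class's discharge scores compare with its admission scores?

I first need to know what each processing step does to the discharge score. Multiple imputation could flatten a bend if it assumed linear change, but treating the three assessments as separate variables largely avoids that.

The straight line does more damage, because it joins residential treatment and the return home into one trend. With assessments at roughly 0, 2.5 and 6.5 months, discharge sits close to the mean time of three months. The ordinary least-squares slope is then about −0.14 times admission, minus 0.02 times discharge, plus 0.16 times follow-up. Discharge barely counts. Illustrative scores of 65, 57 and 64 give a slope of almost zero despite an eight-point improvement during treatment.

Is such a bend likely? I think so, since structure, support and distance from everyday triggers all end at discharge. Veterans who improve and relapse would readily share a class with those who never change. Information criteria and the likelihood ratio test would not reveal this, because every candidate model uses straight lines.

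I would therefore expect the stable class's discharge scores to average somewhat below admission, followed by a rebound, although the slope cannot establish that dip or its size. It mainly says that follow-up resembles admission. Before calling these veterans nonresponders, I would plot their observed scores at each assessment, weighted by class probability, and refit with separate treatment and follow-up slopes, choosing the number of classes again.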